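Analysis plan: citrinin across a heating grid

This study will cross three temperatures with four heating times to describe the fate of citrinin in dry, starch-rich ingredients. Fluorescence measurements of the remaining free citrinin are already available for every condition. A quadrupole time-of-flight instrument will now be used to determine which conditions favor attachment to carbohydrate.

Every condition will use real starch. Methyl glucoside would save work, but it can deplete citrinin without producing measurable conjugates. Heated samples will be suspended in water and treated with heat-stable α-amylase for 30 minutes at 95 °C, releasing fragments small enough for LC-MS. The response will be summed isomer area at m/z 369.154, supported by 531.207. These positive ions represent citrinin plus one or two glucose units, less water and CO₂; intact esters are too faint to serve. Because supporting evidence is limited, separately heated starch and citrinin will accompany each condition.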